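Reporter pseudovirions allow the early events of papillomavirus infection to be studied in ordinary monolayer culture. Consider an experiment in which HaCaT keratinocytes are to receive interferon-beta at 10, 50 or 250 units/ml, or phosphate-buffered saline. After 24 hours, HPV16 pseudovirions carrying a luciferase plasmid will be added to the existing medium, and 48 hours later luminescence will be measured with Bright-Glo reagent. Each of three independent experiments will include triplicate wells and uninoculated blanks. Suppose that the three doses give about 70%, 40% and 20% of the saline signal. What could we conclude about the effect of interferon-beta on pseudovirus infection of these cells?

Light from each well depends on how many cells are present, what fraction receive the plasmid in their nuclei, and how much luciferase each then makes. Interferon is present for 72 hours, so I should consider whether it could produce this pattern without reducing the infected fraction.

My first concern is cell number, since interferon-beta slows proliferation. With a doubling time of roughly a day, control cells would double at most about three times. A fivefold deficit would require losing more than two of those doublings, which means near-complete arrest or considerable death. At these doses I would expect more modest slowing in HaCaT cells. That could account for a meaningful part of the 30% fall at the lowest dose, but is unlikely to explain the 80% fall at the highest. Slower cycling could also hinder nuclear delivery, which requires mitosis, although that would be a real reduction in infection by an indirect route.

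My second concern is that interferon might reduce expression from plasmids that have already arrived. It can dampen transcription from viral promoters and inhibit translation, but strong translational shutdown generally also needs a double-stranded RNA trigger, which these particles are not expected to supply in quantity. Some contribution is plausible. Since pseudovirus infection is defined as delivery followed by expression, this chiefly limits what I can say about which step is affected.

I would conclude that interferon-beta inhibits HPV16 pseudovirus infection of HaCaT cells in a dose-dependent way, with the reporter signal halved at roughly 30 units/ml and reduced about fivefold at 250 units/ml. Those figures are per well and may somewhat overstate the effect per cell, which a parallel viable-cell count would refine. They do not identify a block in entry specifically, as opposed to trafficking, nuclear delivery or expression of the delivered DNA.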